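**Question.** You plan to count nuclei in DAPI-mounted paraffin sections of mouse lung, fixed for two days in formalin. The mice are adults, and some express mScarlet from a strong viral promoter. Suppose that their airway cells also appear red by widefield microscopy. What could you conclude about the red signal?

**Model answer.** The signal follows harsh processing, which tempts us to call it an artefact. However, killing a specimen need not erase everything detectable in it. Tuberculosis bacteria loaded with viability dyes still show them after formaldehyde fixation.

Here the dye's counterpart is mScarlet, probably plentiful enough for a surviving fraction to show. Calling it autofluorescence outright could discard a real map of expression.

The red may well be reporter, because strongly expressed mScarlet can remain directly visible after formalin and paraffin. Labs' results vary, so verify it. Dewax, rehydrate and DAPI-mount positive and reporter-negative sections, without retrieval, and image them at one exposure. Accept signal that follows cell outlines and clearly exceeds the control, distrusting anything that also glows green. Then immunostain an adjacent section, which should show a matching distribution.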